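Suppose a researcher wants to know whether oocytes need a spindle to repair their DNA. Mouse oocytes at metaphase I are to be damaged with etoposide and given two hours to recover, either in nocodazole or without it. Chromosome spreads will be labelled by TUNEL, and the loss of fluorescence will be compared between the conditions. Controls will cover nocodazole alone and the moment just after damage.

**Question 1. Which condition will appear to recover best, and should you believe it?**

The nocodazole group will lose more TUNEL signal, but it still carries substantial damage, which an alkaline comet assay reveals. Nocodazole also impairs recruitment of the repair factor phosphorylated MDC1, which argues against faster repair. The low signal is probably under-detection.

**Question 2. Why do the controls give no warning?**

Neither one tests recovery. Nocodazole leaves undamaged chromosomes normal, and it does not stop TUNEL from rising just after etoposide. The misleading fall appears only as damaged oocytes recover in the drug.

**Question 3. How should the researcher answer the original question?**

The researcher should run comets on undamaged, freshly damaged and recovered oocytes, each with and without nocodazole, including a neutral comet for any claim about double-strand breaks. In each replicate, the fraction remaining is (recovered − undamaged)/(freshly damaged − undamaged). A larger comet fraction in nocodazole means poorer recovery without the spindle, and only a smaller one justifies claiming better repair.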